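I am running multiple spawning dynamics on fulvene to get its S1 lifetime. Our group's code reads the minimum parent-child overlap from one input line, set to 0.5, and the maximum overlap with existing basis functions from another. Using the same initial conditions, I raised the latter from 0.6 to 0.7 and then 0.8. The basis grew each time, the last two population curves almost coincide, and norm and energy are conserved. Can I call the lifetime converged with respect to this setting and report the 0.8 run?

Yes, that is a reasonable reading of your scan.

This kind of scan misleads people in FMS90, where a single parameter, omax, supplies both limits. Increasing it there tolerates more redundancy after back-propagation, but also demands that each child match its parent more closely at the spawning point. Useful spawns can then disappear and the decay can slow artificially, which is why FMS90 users should stay around 0.4 to 0.6.

Your code takes the two limits from different inputs, and you held the parent-child requirement at 0.5. All you did was loosen the redundancy test, and the growing basis is what one would expect from that. The FMS90 range need not apply, so go ahead and report the 0.8 run. State both thresholds and show the 0.7 curve as evidence that the result has settled.

As usual, that claim covers only the setting you varied. The coupling threshold and the number of initial conditions need their own checks, and a stable lifetime can still differ from the exact quantum result.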